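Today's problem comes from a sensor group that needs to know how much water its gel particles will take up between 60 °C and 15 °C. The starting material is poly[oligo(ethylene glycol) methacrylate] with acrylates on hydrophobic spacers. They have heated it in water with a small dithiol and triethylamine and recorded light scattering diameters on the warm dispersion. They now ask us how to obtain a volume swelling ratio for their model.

The ratio is the cold diameter divided by the hot diameter, all cubed. But it only means something if you have a network, and their warm diameters cannot establish that. Heating in water can produce nicely small aggregates that simply dissolve when cooled, probably because the collapsing chains leave the dithiol and amine outside.

So have them cool a sample, and expect to remake the batch. They should put the polymer in tetrahydrofuran at about 0.5 mg/mL, with half a mole of dithiol per mole of acrylate and catalytic triethylamine in that same solution. Precipitating all three together is what matters. They then promptly drip this into three volumes of vigorously stirred deionized water at 70 °C, vented in a hood, and keep it hot for two hours.

The recipe rests on a single copolymer, so they must follow size and intensity through cooling and reheating. If scattering drops to near background, there is no swelling ratio to report. If the particles swell reversibly, they can calculate it, remembering that the diameters may describe clusters.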